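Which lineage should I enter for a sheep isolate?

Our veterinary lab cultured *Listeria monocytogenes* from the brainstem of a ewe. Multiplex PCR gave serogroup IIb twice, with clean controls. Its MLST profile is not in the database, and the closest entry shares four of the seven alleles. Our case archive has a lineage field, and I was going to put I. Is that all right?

Enter "unconfirmed (I or III possible)" for now. IIb usually means lineage I, but some lineage III strains carry the same marker, ORF2819, so repeating the PCR cannot separate them. This matters in fruit packinghouses, where lineage III can be common, and your novel profile deserves the same caution. Concatenate your seven MLST sequences, align them with references from all four lineages, and build a neighbor-joining tree. Report the lineage your isolate clearly groups with, listing IIb separately. If support is poor or the genes disagree, sequence the genome.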